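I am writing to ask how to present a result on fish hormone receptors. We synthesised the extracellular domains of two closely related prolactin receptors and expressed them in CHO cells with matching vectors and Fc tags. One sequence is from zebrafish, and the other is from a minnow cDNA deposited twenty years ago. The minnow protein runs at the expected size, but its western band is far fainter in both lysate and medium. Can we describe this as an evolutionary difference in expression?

First confirm that the deposited sequence is right, because synthesis copies mistakes that an insert check cannot reveal. In rhesus lymphocryptovirus gH, a probable RefSeq assembly error near residue 614 spares the reading frame but removes a cysteine and cripples expression. That is only one gene, but it shows why similar proteins in matched constructs need checking.

Trace both records to their origins and find independently sequenced genomes, or sequence fresh cDNA from the fish. Align old and new translations with several related receptors and inspect every difference, whatever the overall identity. At lost conserved cysteines, new prolines or mismatches beside a gap, check the native DNA for a short frameshift.

If independent reads and conservation favour a change, make it. Express both versions beside the zebrafish protein with the same vector and tag. Blot dilutions from equal total protein and compare unsaturated, normalised signals, checking the medium too. Rescue by that edit alone explains the deficit. If the sequences agree or the gap persists, check transfection and solubility before proposing a species difference.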